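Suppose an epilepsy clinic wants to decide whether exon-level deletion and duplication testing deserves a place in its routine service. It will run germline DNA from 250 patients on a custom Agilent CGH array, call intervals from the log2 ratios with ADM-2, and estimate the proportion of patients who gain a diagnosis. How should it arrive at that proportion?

Diagnostic yield depends on which variants get called. Averaging n probes with independent noise σ gives a standard error of σ/√n, so an interval with mean log2 ratio m scores roughly |m|√n/σ. Short, real variants can thus score below long, faint artifacts. Raising the threshold from 6 to 8 loses about half the true calls and can understate yield. That fraction includes unvalidated database matches and comes from one design, so it cannot serve as a correction factor.

It follows that we should call at 6, without Fuzzy Zero, and test amplitude separately. Require n ≥ 2 and |m| > 0.3, with at least a third of probes (two when n = 3) above +0.5 for gains or below −0.8 for losses.

Is this certain to work? No. The filter loses roughly one true call in ten and passes about half the false ones. Therefore inspect all profiles, including rejected and uncalled regions, confirm reportable variants independently, and calculate yield from patients whose confirmed variants explain their epilepsy.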